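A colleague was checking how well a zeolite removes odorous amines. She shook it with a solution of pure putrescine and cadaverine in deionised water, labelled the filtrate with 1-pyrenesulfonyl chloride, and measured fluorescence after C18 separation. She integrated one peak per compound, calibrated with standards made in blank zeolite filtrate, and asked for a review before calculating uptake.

Her integration is appropriate. The concern with this label arises when histamine is present, because it can form three doubly labelled products whose areas need summing, and one runs close enough behind cadaverine to inflate it. Her solution was made from putrescine and cadaverine alone. Both are linear diamines that give one peak each, and there is no histamine to overlap with either. She can keep her areas and calculate uptake as the fall in concentration multiplied by the solution volume and divided by the mass of zeolite.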